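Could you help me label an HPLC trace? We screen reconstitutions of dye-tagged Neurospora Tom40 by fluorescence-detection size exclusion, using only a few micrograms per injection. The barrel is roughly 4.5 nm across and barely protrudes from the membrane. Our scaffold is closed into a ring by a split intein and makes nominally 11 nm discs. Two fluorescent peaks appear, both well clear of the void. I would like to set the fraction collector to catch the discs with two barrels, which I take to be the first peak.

Retention time reports the size of the whole particle, and inside a closed scaffold ring a second barrel gets its space by replacing lipid. The resulting disc can be more compact than a lipid-rich disc with one barrel, whichever column or detector you use. Your pairs may therefore be in the second peak.

Start with the fit. Taking 2 nm off for the belt leaves a 9 nm bilayer, which two of your barrels span completely, so expect an oval particle.

Next, estimate the lipid count as 2(A − nP)/0.6, with an enclosed area A of 64 nm² and n barrels of footprint P = 16 nm², pore included. One barrel leaves about 160 lipids. Two leave about 105, and fewer once the ring deforms.

Set the collector to save both peaks separately, and pencil in the later one as two copies. Direct evidence for this reversal is narrow, so scale up and count barrels in cryo-EM class averages. You can cross-check on a calibrated gel, where copies per disc equal twice the Tom40-to-scaffold molar ratio.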